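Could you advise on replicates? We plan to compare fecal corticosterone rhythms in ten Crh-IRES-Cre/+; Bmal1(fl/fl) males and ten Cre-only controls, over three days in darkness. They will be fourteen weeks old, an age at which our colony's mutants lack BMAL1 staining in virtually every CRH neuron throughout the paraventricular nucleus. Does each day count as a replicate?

Before counting anything, I ask whether a treatment reaches all its target cells, because spared cells can keep an output going and make any sample size misleading. A single Crh-IRES-Cre copy can leave BMAL1 and corticosterone rhythms intact, presumably by recombining incompletely, and then two copies and homozygous Cre-only controls are needed. Results differ between labs, so each colony needs checking.

That failure requires neurons that retain BMAL1, and your cell-by-cell staining at the relevant age excludes them. Keep your heterozygotes. Days are repeated measures, so you have ten replicates per group. Calculate daily amplitude as mean corticosterone at circadian times 10–18 divided by that at 22–6, and average within each mouse.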